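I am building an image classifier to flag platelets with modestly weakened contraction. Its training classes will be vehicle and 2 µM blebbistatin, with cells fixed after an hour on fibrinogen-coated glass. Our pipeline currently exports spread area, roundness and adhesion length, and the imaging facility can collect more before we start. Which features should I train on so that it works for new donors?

Your images come from cells with enough remaining myosin activity to assemble normal-sized adhesions, although their molecules pack more loosely. Size and shape features will therefore separate the classes poorly.

Train on super-resolution measurements. Use STED for background-subtracted actin intensity divided by bundle width and for median myosin IIA cluster intensity. Use STORM for vinculin nanocluster area and density, meaning localisations divided by that area. Treatment should enlarge vinculin clusters and lower the other three features. Normalise to each donor's identically processed vehicle sample. Evidence remains thin, so test on held-out donors.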